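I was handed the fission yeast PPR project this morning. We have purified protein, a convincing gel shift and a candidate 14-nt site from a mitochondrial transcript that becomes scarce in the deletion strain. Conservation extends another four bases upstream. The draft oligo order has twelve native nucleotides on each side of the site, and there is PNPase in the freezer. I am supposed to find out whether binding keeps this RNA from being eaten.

What would an empty lane mean with that oligo? I couldn't say. Twelve downstream nucleotides could let PNPase get going and plough through an occupied site, presumably knocking the protein off. So the 3′ end is what I must change. I'll stop the RNA at the site's last base and leave a hydroxyl there. I'll keep the four conserved upstream bases, since they may belong to the motif.

I'll bind trace labelled RNA to about 1 µg protein in 15 µL for 20 minutes on ice, then give it 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate.

There will be no shorter product, so my readout is intact RNA divided by intact RNA in the protein-only lane. Partial survival counts, provided it rises with protein dose, disappears with BSA, and is absent for a matched nonbinding RNA. If nothing survives, I'll gel-shift this exact oligo before abandoning the site.

The tail concern rests on one protein, and other labs' experience is mixed, so I'll digest the draft oligo too. Finding the boundary can wait for Dis3 on a tailed RNA.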